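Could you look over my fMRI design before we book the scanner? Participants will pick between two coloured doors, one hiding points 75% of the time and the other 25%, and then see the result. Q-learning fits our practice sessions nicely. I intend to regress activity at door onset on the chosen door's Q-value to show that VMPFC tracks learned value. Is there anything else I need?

Yes, you need to measure confidence. People feel surer about valuable doors, and VMPFC follows sureness too, so your regression could succeed without any value coding.

On each trial, before the door opens, ask, "How likely is it that you picked the better door?" Use a 50–100% scale. Z-score these answers and the Q-values within each person's runs, then let both modulate door onset in the same GLM, unorthogonalised. Compare their coefficients with a paired t-test in an independent VMPFC region. Your claim needs the value coefficient to remain above zero, although a null result would not disprove value coding.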